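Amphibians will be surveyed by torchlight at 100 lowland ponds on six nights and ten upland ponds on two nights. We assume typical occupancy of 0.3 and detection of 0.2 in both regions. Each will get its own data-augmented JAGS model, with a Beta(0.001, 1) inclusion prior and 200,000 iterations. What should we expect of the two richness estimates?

The regions differ greatly in how much they leave unknown. It is tempting to expect better convergence where less is unknown, but a sampler can cross a broad distribution easily and still struggle between a few neighbouring values.

A typical species has almost no chance of being missed in the lowlands, against about one in three in the uplands. Trusting whichever fit converges better could favour the weaker estimate.

Expect any extreme richness R-hat, above 1.5 or infinite, in the lowlands. Inclusion indicators can mix very slowly in near-complete surveys, perhaps because switching requires absence from every pond.

1. Give the lowland chains different initial indicators, and view each richness trace.
2. Assess hyperparameters separately, and report persistent sticking without assuming that longer runs will end it.
3. Treat the upland estimate as wide and probably inflated, even if it converges.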